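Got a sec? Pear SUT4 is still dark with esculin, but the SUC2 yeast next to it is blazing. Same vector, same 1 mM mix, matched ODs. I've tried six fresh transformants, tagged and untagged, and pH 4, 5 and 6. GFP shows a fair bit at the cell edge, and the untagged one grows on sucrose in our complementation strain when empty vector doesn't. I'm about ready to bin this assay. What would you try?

Try 8 mM esculin before you bin it. SUT4 proteins tend to have low affinity, so at 1 mM a working one can sit at vector background while high-affinity SUC2 blazes. Your complementation suggests enough active protein reaches the surface, and more transformants or pH values are unlikely to help. Raising the concentration doesn't work for every SUT4, so check with one run.

Shake the untagged strain for an hour at 30 °C in 8 mM esculin in 25 mM phosphate, pH 5, with vector treated identically because background can rise too. Warm the solution to dissolve the esculin and check that it stays dissolved. Wash twice, read fluorescence per OD and look at the cells under a DAPI filter. Include wells with 20 mM sucrose, glucose or sorbitol. Sucrose should lower uptake more than the other two, though only partly at such a small excess.

If it's still dark, pear SUT4 may take esculin poorly or not at all, so make sucrose the readout instead. Run liquid growth curves with untagged SUT4, SUC2 and empty vector in your complementation strain, using three or four independent transformants each. Wash the cells, start at OD 0.05 in selective medium at about pH 5, and follow them for three days or so at 30 °C on 0.5%, 1% and 2% sucrose, plus a glucose control. Filter-sterilise the sucrose, since hydrolysis during autoclaving can feed the vector strain.

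For direct evidence, measure carbon-14 sucrose uptake, in a collaborator's lab if necessary. Start at pH 4 to 5 with a time course over 1 to 10 minutes, then use a time in the linear range to test roughly 0.5 to 50 mM. Subtract vector and include a CCCP control for proton dependence. Without isotopes, oocyte voltage clamp is the best alternative, and lets you compare sucrose and esculin currents in the same cell.

Keep any negative data, too. Shown beside the growth and GFP results, they make a useful panel, reported as no detectable esculin uptake at the concentrations tested.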